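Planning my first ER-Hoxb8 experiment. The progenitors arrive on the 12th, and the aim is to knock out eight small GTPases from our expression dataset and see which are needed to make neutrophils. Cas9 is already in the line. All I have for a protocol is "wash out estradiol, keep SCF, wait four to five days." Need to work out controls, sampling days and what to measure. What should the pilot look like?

Use the pilot to establish normal differentiation and editing efficiency before tackling all eight genes. Before the 12th, ask the sender for their medium recipe and SCF source, and order guides. Spend the first week expanding and freezing cells, typically in RPMI with 10% FBS, SCF and 0.5 to 1 µM estradiol.

Compare parental cells, a safe-locus cutting control, an Itgam guide to measure editing by CD11b loss, and a Cebpe guide as a maturation block. Allow about a week after delivery, then run each with and without estradiol.

Wash three times, since residual estradiol delays maturation, and seed triplicates at 100,000 cells/mL in about 50 ng/mL SCF, feeding every two days. Include an arm with 20 ng/mL G-CSF, which often improves survival and maturation.

On days 0, 2, 4, 5 and 6, measure absolute viable counts, c-Kit, CD11b and Ly6G. Add cytospins and a PMA-stimulated DHR assay on days 0 and 5. Expect c-Kit to fall, CD11b and then Ly6G to rise, and nuclei to become ring-shaped or segmented.

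Once the controls separate reproducibly, use two or three guides per GTPase, verify editing by sequencing, and run three independent differentiations. Keep the estradiol arms to expose general growth defects, and don't score maturation on DHR alone, because Rac2 loss, for example, impairs the oxidase directly. Losing a trafficking GTPase might likewise lower surface markers in cells that are still differentiating, so check Itgam and Ltf mRNA before calling a block.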